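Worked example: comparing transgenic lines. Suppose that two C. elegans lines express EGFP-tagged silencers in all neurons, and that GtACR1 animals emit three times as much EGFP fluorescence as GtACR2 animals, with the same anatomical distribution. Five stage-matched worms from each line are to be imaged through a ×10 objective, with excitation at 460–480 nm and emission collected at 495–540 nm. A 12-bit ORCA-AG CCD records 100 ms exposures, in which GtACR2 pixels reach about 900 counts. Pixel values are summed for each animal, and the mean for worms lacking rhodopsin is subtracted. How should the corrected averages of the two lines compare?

The corrected GtACR1 average should be about three times the GtACR2 average.

Both lines carry the same fluorophore and are imaged with the same optics and exposure, so each unit of emitted fluorescence produces the same number of counts. Because the animals are stage-matched and share an expression pattern, summing pixels compares equivalent amounts of tissue.

This proportionality requires the brighter line to stay within the camera's range. A 12-bit detector reads up to 4,095 counts, and tripling 900 gives about 2,700, or slightly less because the camera offset and autofluorescence do not triple. The GtACR1 pixels therefore remain well below saturation, where a CCD responds linearly.

The subtraction removes the background common to both lines. If B is the summed signal from worms lacking rhodopsin and S is the EGFP signal from GtACR2 worms, the raw averages are B + S and B + 3S, and the corrected averages are S and 3S. With five worms per line, individual variation will add some scatter around the expected ratio of 3:1.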